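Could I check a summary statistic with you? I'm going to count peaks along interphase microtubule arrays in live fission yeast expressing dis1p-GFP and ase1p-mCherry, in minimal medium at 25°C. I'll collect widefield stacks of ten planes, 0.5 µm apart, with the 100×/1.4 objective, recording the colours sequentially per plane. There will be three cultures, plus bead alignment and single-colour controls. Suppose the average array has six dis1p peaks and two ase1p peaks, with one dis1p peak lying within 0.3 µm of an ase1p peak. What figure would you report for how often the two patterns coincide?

Peak matching asks whether each peak in one channel has a neighbour in the other, so the percentage depends on which protein supplies the denominator. Your optics resolve roughly 0.25 µm laterally, which makes 0.3 µm a sensible cutoff after bead alignment. Switching colours at each plane should keep movement between exposures well below that.

Could the tags be creating different patterns? They would have to disrupt targeting substantially. Ase1p is expected at antiparallel overlaps, while dis1p is a different kind of microtubule-binding protein with no need to share those sites. Distinct patterns are unsurprising, and nothing you describe suggests mistargeting, so I'd go ahead with these fusions.

I'd report both directions: one in six dis1p peaks, about 17%, lies near an ase1p peak, and one in two ase1p peaks, 50%, has a dis1p peak nearby. If you need a single figure for how much dis1p is found with ase1p, use 17% and name the denominator. Calculate the percentages for each culture and show the spread across all three.

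I'd put the chance expectation beside them. As a rough illustration, on an 8 µm array, two ase1p peaks create 1.2 µm of matching distance, or 15% of the length. Six randomly placed dis1p peaks would then give about 0.9 matches, very close to your one. Shuffling peak positions along your measured arrays will give you the appropriate baseline.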